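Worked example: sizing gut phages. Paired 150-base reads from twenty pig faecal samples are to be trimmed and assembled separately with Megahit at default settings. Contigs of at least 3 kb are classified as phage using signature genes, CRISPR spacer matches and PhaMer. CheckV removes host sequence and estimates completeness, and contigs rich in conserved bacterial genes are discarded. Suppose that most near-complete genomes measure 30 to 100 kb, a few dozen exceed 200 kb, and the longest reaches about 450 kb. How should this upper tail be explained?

The first question is whether short reads can support contigs that long. Covering 450 kb twentyfold takes 9 Mb, or about 30,000 read pairs. In a library of, say, 5 to 10 Gb, that is only 0.1 to 0.2% of the data, which an abundant phage could easily supply. Repeats and strain variation usually break assemblies, so large genomes are more likely to be missed than invented.

Chimeras remain possible, but reaching 450 kb from ordinary 30 to 100 kb phages would take about five or more genomes joined together. Megahit tends to stop at ambiguous branches, and assembling samples separately reduces the opportunities for false joins. An occasional fusion is plausible, but a few dozen dominating the tail is unlikely.

Bacterial DNA is the other candidate. A 200 to 450 kb chromosomal fragment would carry roughly 200 to 450 genes, usually including many recognisable housekeeping genes, so your host trimming and gene filter should remove most. An odd plasmid could survive, and CheckV's completeness estimates are less certain for large genomes without close relatives. These are reasons to inspect individual contigs, without discounting the group.

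The upper tail is best explained as real jumbo phages, conventionally those above 200 kb. They are established members of animal gut communities, and 450 kb is within the known size range. For the longest contigs, confirm even coverage, consistent read pairing, no large internal duplication, and a coherent set of terminase, portal and capsid genes. Terminal overlap or recovery from another pig would strengthen the case for completeness.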